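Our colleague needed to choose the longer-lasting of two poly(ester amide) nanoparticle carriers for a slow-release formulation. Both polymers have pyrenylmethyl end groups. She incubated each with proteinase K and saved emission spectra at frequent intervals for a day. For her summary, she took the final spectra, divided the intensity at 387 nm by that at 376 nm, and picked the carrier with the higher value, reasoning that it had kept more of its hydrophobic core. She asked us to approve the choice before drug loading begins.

In these particles, I_III/I_I starts at a water-like value near 0.6 and rises by roughly a tenth on degradation. It can then fall partway back, so her higher endpoint does not identify the more durable carrier. She should calculate ΔR = R(t) − R(0) from every saved spectrum, check it against enzyme-free controls, and shortlist the carrier that peaks later. The peak comes before degradation is complete, so it ranks rates without giving a lifetime. Because few polymers have been examined, she should confirm each one's direction of response with an alkali-hydrolysed sample.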